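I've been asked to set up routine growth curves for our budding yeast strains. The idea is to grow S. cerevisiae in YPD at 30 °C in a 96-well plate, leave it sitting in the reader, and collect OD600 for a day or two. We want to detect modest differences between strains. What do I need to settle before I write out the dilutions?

The plate never gets shaken, so the cells will settle and grow on the well floor. That makes starting density my main decision. If I seed as lightly as I would a flask, I'll have separate microcolonies within a day, and wells prepared identically will trace different curves. Uneven placement is probably why, although real biomass differences remain possible. It's no comfort that a thousand founders carry only about 3% counting error. A heavier start gives a continuous lawn and closely matching curves, which I need for modest strain differences.

So I'll take log-phase cultures, measure them in the bench spectrophotometer, and dilute to an OD600 of about 0.01. If a culture reads 0.4, that's 100 µL into 3.9 mL of YPD. I mustn't economize on volume, because smaller fills clump and vary more at the same starting OD.

Since our setup is new, I'll first run 0.005, 0.01 and 0.02 in four wells each, keeping the lowest that gives a lawn after a day and overlapping curves. My draft protocol will specify 0.01, 200 µL per well and half-hourly reads.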